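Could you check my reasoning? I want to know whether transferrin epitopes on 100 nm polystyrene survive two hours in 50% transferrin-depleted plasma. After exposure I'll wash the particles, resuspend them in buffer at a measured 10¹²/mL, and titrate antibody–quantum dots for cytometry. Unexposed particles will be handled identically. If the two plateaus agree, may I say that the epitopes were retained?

The usual objection is that particles get lost during centrifugation, but you are matching their measured concentrations afterwards.

Your design does compare antibody binding between differently treated samples, which can confuse visibility with quantity. Oxidant treatment, for example, can make a protein nearly vanish from its place on a blot while most is still there, probably with its binding site disguised. With particles, labelling in 50% plasma gives only some 5–20% of the buffer signal, probably because weakly associated proteins get in the way.

That interference is reversible, though, and requires the plasma to be present while the probe binds. Yours will have been washed away, and labelling in buffer is the appropriate test of retention. Go ahead with an hour at 37 °C and identical cytometer settings. If the background-subtracted plateaus agree, report that the epitopes were retained, within the precision of the assay.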